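To watch calcium signals in a living kidney, you must first get dye into its cells. Inject it under the outer capsule and the collecting ducts hardly label, probably because it never reaches them. Their cells then look unresponsive.

Or take purifying structures from bacteria. Give intact cells a wall-digesting enzyme and some wall probably stays out of reach, dragging contaminants into your sample. You do better to break the cells first. Access seems to limit both methods.

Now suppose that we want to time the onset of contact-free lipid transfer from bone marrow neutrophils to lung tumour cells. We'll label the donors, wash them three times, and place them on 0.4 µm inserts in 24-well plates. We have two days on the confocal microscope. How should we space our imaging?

Notice that our clock starts on one side of a barrier and stops on the other. When passage is restricted, an event looks late or absent. Our membrane is the intervening tissue or bacterial envelope, and our lipid is the dye or enzyme. We might spend both days photographing dark cells.

These inserts can miss transfer that conditioned medium uncovers, possibly by withholding large vesicles or droplets. So begin a day early, conditioning dye-free medium with labelled donors. Remove the cells at 300 × g for five minutes, keep the floating lipid, and don't filter. Image both formats at 6 and 24 hours. If only the medium works, suspect a large carrier, and time uptake using that route.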